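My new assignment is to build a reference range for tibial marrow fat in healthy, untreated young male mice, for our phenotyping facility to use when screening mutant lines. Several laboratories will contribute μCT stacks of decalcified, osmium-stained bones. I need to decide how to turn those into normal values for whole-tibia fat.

Ruptured bones could drag my lower limit down. A broken proximal cortex means low proximal and total readings without detectable distal loss, so I can't accept scans on distal staining. That is established in females with drug-expanded fat, and these low-fat males need their own check.

Whatever each laboratory's handling, I'll inspect coded proximal cross-sections for broken walls, then compare ruptured and intact bones from each source, above and below the tibia-fibula junction. I'll show what including everything does, but build the range from intact bones.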